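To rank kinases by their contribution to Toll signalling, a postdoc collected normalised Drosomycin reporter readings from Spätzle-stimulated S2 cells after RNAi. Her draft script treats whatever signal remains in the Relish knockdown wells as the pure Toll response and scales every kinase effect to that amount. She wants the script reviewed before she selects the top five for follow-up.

The usual reasoning counts Relish-dependent signal as Imd activity, but here that throws away most of the Toll response. This reporter needs Relish together with Dorsal, even though the upstream Imd components tested are unnecessary. Rank instead by 100 × R(kinase knockdown) / R(induced GFP dsRNA), where R is the normalised reading. Establish that the signal comes from Toll by showing that MyD88 dsRNA removes induction while a working Kenny dsRNA does not. Experience elsewhere is mixed, so compare both with Relish in these cells before selecting kinases.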